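When the membership of a sample shifts between groups, the shift gets reported as a change in the thing studied. That connects two topics I've been reading about.

On ash saplings badly damaged by dieback, the handiest living shoots are often vigorous sprouts from the base. For reasons unknown, these seem to suffer less than ordinary branches. Tag sprouts on sick trees and branches on healthy ones, and the sick trees look better than they are.

In ancient dental plaque, DNA from an unrecognized sister species gets assigned to a familiar gum bacterium. The sister lacks some virulence genes and features more in older material, so a changing mixture reads as recent evolution. Both times, one label covers two populations.

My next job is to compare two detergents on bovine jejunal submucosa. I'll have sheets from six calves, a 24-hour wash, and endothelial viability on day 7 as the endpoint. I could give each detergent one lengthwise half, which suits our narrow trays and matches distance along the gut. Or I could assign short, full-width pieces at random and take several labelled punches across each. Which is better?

The first option gives each group a separate part of the circumference, so anything peculiar to that part would enter my treatment estimate. "Submucosa" may be my single label, with the two sides as different as sprouts and branches, or the two bacteria.

Pig jejunum does have adjacent smooth and wrinkled regions. Endothelial viability at a week is roughly 40 points better on smooth, enough for an inferior detergent to come first. As with the plaque, ordinary quality checks look fine: DNA, collagen and histology don't flag it. Calves may differ, so I need a layout that tells me.

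I'll take the full-width pieces, photograph them before washing, and mark any smooth and wrinkled areas. I'll punch those separately, or keep sides separate if the surface looks uniform. Comparing them under one detergent should reveal any regional effect. Then I'll calculate the detergent difference within each region of each calf, combining regions only if those differences agree.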